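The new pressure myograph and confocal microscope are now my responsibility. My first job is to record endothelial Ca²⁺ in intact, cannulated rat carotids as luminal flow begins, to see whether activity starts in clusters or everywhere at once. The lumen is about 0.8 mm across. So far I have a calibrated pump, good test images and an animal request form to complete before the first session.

The animal form matters most here, because how the rat dies can determine whether there is anything to map. An overdose of pentobarbital is tempting because it leaves the neck undamaged. However, Pentoject can shut down almost all flow signalling, and the effect survives dissection, loading and rinsing. Euthatal does not seem to share this property. I have no reason to think cannulation would rescue a suppressed vessel, and it would still look healthy with acetylcholine.

First, I will request a rising CO₂ concentration at our approved fill rate, with femoral exsanguination to confirm death.

Second, I will keep a record of the method and every drug administered. For pentobarbital, that means manufacturer, brand, batch and excipients.

Third, should injection prove unavoidable, I will run a few rats with that exact product alongside a few with CO₂, and accept it only if their flow responses match. Any product change means doing this again. The warning rests on carotids from young adult males in one laboratory, so my own rig is the place to check it.

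Fourth, I will prepare saline on the day with 5 mM glucose and 2 mM pyruvate, as peaks fall by around a quarter without the latter.

Fifth, I will deliver 2–2.5 dyn/cm² with no agonist present. The flat-channel expression, 6ηQ/(wh²), does not fit a tube, so I need 4ηQ/(πr³). With viscosity η of 0.007 poise, radius r of 0.04 cm and flow Q of 0.0167 cm³/s, or 1 mL/min, I get about 2.3 dyn/cm². I will look for responses in nearly all cells, repeatable at 20-minute intervals.

Finally, I will give 100 nM acetylcholine in its own run and report the percentage activated by each stimulus. Losing both points to cannulation damage or poor loading. Losing only flow means checking luminal perfusion and then questioning the euthanasia agent.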